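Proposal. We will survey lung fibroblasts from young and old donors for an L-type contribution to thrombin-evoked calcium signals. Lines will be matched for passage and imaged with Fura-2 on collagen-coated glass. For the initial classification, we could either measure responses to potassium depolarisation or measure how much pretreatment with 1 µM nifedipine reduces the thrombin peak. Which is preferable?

Review. The latter option defines a contribution by what one treatment takes away. Whenever a treatment affects something else that feeds the outcome, that effect is booked to the intended target. Clodronate liposomes aimed at a mouse's abdominal macrophages, for instance, also kill those in the liver, confounding the two populations' roles.

Nifedipine's extra effect is to raise cytosolic calcium, which it can do in lung fibroblasts at your dose. How widely this occurs is unknown. By lifting baselines or depleting stores in some lines, it could produce an apparent age difference in channel use.

I recommend depolarisation, with about 50 mM KCl replacing equimolar NaCl, followed by thrombin to confirm responsiveness. Take only potassium-responsive lines on to nifedipine. For each, image a two-minute pre-drug baseline and the complete five-to-ten-minute wash-in, with vehicle controls, before any thrombin. Score an L-type contribution only when a blocker that leaves resting calcium alone reduces both the potassium and thrombin responses.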